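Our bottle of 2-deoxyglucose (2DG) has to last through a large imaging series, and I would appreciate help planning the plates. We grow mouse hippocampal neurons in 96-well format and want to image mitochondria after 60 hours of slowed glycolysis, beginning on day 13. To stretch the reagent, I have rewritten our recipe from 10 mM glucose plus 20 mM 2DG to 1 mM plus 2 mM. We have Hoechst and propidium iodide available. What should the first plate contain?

Scaling a competitive inhibitor with its substrate is the usual economy, but it preserves flux only near saturation, which you cannot assume for glucose transport at 1 mM. Expect the cheap mixture to kill more neurons, even with a tenth of the drug. How steeply survival falls is poorly established, so make the first plate a pilot.

Assign blocks of wells to 10, 5, 2 and 1 mM glucose. Split each block among no addition, 2DG at double the glucose concentration, and an equal dose of mannitol. The unsupplemented wells matter especially at 1 mM, where glucose shortage alone might contribute, but healthy cells there would not clear the mixture.

At 60 hours, count the share of Hoechst-stained nuclei that also carry propidium iodide. Accept only a mixture that matches its mannitol wells in separate platings and still does so a day later. Confirm that it depresses NADH/NAD+ about two hours after addition. If only 10/20 mM passes, order more 2DG. Reducing the well volume to save reagent would require another pilot.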